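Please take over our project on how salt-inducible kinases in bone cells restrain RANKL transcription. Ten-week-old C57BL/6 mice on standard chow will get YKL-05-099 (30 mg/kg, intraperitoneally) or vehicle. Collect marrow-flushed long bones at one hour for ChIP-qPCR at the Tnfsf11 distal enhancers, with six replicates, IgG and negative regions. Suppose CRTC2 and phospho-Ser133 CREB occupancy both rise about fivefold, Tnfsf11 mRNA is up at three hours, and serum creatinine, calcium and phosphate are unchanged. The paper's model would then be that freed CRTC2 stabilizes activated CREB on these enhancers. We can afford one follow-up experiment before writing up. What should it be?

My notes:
The model says more CREB stays on the enhancers because CRTC2 holds it there. What I would actually have is more DNA recovered by a phospho-specific antibody. That recovery depends on how much CREB is bound, what fraction carries phospho-Ser133, and how accessible the epitope is. CREB often sits on its sites before stimulation, so a fivefold rise could occur without one extra molecule binding.

That alternative matters because SIK inhibition releases CRTC2 downstream of PKA and has no obvious reason to increase CREB phosphorylation. Either CRTC2 is retaining already phosphorylated CREB, which is plausible given its contact with the bZIP domain, or dosing has activated a CREB kinase. A pulse of parathyroid hormone would phosphorylate CREB, free CRTC2 and induce Tnfsf11, reproducing everything. Normal creatinine argues against kidney injury, but steady calcium and phosphate cannot exclude a brief hormonal surge.

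Could the sampled cells have changed instead? One hour is too short for much turnover in flushed bone, and uneven marrow removal shouldn't yield a consistent fivefold effect across six replicates. Generally stickier chromatin is also unlikely, provided IgG and the negative regions stay flat. Neither deserves the remaining money.

Deleting Crtc2 sounds more decisive, but CRTC3 could compensate, and losing RANKL induction would only show that a coactivator is needed. Both explanations predict that. They differ over whether the amount of bound CREB rises, which nobody has measured.

I'll therefore repeat the one-hour drug and vehicle comparison with total CREB ChIP, alongside phospho-CREB and CRTC2 from the same chromatin, using an antibody against a region away from both Ser133 and the bZIP domain. As a precaution, I'll measure PTH in early and terminal blood from those mice. If total CREB rises comparably and PTH stays flat, I'll propose stabilization, without claiming measured residence time. If total CREB is flat, the paper will describe CRTC2 recruitment to prebound, newly phosphorylated CREB. I consider that a substantial risk, enough to hold the draft.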